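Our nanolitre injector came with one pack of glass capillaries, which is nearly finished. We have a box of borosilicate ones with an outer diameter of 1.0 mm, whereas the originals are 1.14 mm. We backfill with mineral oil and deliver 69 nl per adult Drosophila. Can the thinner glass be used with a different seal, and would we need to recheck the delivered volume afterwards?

Possibly, but I'd reorder the 1.14 mm glass, which is cheaper than troubleshooting leaks. The standard seals are sized for it, so 1.0 mm glass may slip or draw in air. Some injectors accept a smaller seal and collet, so ask the manufacturer about your model. And yes, recheck the volume after any change.

Assuming yours has a wire plunger that enters the capillary, the volume is set by plunger diameter and travel. Thinner glass therefore still gives a nominal 69 nl, provided nothing leaks.

If you need to bridge the gap, I'd do this:

1. Check the inner diameter first. The originals are usually about 0.53 mm, while 1.0 mm glass comes in several bores, and 0.50 mm may bind. The plunger must slide freely through an unpulled piece.
2. Fit the smaller seal and lightly fire-polish the back of the glass so it doesn't cut the rubber. Don't overtighten the collet to compensate.
3. Pull a needle, adjusting the program for the new glass, and backfill with oil. Exclude every bubble, since air compresses and absorbs part of the stroke.
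4. Load dyed water and dispense ten separate shots into mineral oil. Measure each while it is suspended and spherical. A 69 nl drop is about 0.51 mm across, and a 10% volume error changes that by only 3%, so use a calibrated camera.
5. Cross-check by collecting ten shots in a 1 µl microcapillary, which should fill to 69% of its length. Compare with an original needle, aiming for agreement within about 10%.
6. Inject a few flies with dye, leaving the needle in for a few seconds, and check for consistent colouring and next-day survival.

Oil at the collet, new bubbles or missed shots mean the seal isn't holding. In that case, borrow the correct glass or use yours on a pressure injector, calibrating each needle. Save your remaining originals for the comparison and any experiment already under way.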